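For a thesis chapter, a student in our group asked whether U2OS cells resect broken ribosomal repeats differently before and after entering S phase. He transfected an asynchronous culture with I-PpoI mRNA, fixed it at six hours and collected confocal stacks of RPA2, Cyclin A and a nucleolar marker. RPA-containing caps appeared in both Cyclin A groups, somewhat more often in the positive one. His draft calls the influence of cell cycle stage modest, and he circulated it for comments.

The word "modest" is unsupported, because a six-hour sample understates the dependence. For the first two hours, substantial nucleolar RPA is almost exclusive to S/G2. From about four hours it also builds up in G1, narrowing the gap. The essential repair is to look earlier, as follows.

1. Fix parallel coverslips 0, 1, 2, 4 and 6 hours after adding the mRNA, with 1 to 2 hours designated as the main test. If only one fixation is affordable, take 2 hours, when most nucleoli already have caps.
2. Stain for γH2AX and, ideally, the nuclease. Early cutting must be comparable between the Cyclin A groups, or missing RPA could just reflect missing breaks.
3. Check the window in this culture. If it is shifted, use the first time at which both groups are clearly damaged and S/G2 RPA is above background.
4. Count foci in the nucleolar interior as well as at the edge. They can arise before caps, and a cap by itself is no evidence of resection.
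5. Define positivity using cells given catalytically inactive I-PpoI.
6. For every group and time, calculate the number of RPA-positive damaged cells divided by the total number of damaged cells. Draw both curves.
7. Establish that the foci decline after CtIP depletion or MRE11 inhibition and are accompanied by RPA2 Ser4/Ser8 phosphorylation.

Should the curves diverge early and approach each other later, the chapter can say that prompt resection depends on stage. Late G1 resection then deserves its own paragraph as a response to prolonged exposure. Persistent breaks from recutting are a possible cause, but that has not been directly tested, and this design cannot exclude inherently slow G1 resection.

The timing evidence covers just two human lines, and late G1 signal may be weaker in cancer cells than in untransformed epithelium. He should not extend his schedule to other loci or to irradiation.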